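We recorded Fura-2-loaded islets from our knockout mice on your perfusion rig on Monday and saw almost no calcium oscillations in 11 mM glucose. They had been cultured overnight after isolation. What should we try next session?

First run wild-type islets from a parallel isolation, since this could be your phenotype. Preincubate in 3 mM glucose for 30 to 60 minutes, then record 10 minutes at 3 mM, 30 at 11 mM, and finish with 30 mM KCl.

- If both genotypes respond to KCl but fail to oscillate, check glucose delivery and confirm 35 to 37°C inside the chamber during flow.
- If KCl responses are weak, suspect islet health or loading. Pick islets without dark centres and try 2 µM Fura-2 AM for 40 minutes.
- If only knockouts fail, test 8, 15 and 20 mM glucose for a shifted threshold.

Check Monday's traces too. A high plateau suggests increased glucose sensitivity, whereas a low, flat trace suggests the islets never activated.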